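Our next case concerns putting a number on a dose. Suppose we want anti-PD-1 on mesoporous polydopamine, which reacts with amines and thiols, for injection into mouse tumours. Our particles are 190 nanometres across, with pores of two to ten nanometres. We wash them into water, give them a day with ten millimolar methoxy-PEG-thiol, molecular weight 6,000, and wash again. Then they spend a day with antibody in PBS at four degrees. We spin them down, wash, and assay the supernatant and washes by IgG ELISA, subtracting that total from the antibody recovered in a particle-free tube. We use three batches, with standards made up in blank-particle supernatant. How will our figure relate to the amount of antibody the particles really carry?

A depletion assay is a mass balance: whatever antibody we cannot find in the liquid, we assign to the particles. It works if we count all the unbound antibody and allow for other losses. Here, assaying the washes accounts for loosely held antibody, the particle-free tube corrects for losses to plastic and storage, and standards in blank-particle supernatant correct for anything shed by the particles that affects the ELISA.

We might wonder whether the PEG defeats the loading. Its thiol occupies reactive sites, its chains repel protein, and an IgG, roughly 10 to 15 nanometres across, is too large for most of the pores. Loading could well be lower than on bare particles. But would that make our figure wrong? Any antibody that the PEG turns away stays in the supernatant, where we measure it. The coat lowers the true load and our estimate by the same amount, and if almost nothing bound, we would find a difference indistinguishable from zero.

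Our figure should therefore match the amount that the washed particles really carry, within the precision of the ELISA. If, for illustration, we recover 100 micrograms from the particle-free tube and 60 from the supernatant and washes, the particles carry about 40. We divide by particle mass, report the mean and spread of our three batches in micrograms per milligram, and use that loading to calculate the injected dose.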